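After CRISPR editing, a yeast geneticist must choose which colonies to keep. If the editing plasmid has two copies of the GAL1 promoter, big colonies tend to be unedited. The copies probably recombine, deleting costly machinery but sparing the selection marker, so those cells grow fastest.

A virologist counting integrated HIV reporters in dividing T cells finds fewer as the days pass, probably because cells expressing viral genes are outgrown. A drug that both blocks integration and silences the virus can therefore look too weak at a late harvest. In both cases, growth favours cells that escape a cost.

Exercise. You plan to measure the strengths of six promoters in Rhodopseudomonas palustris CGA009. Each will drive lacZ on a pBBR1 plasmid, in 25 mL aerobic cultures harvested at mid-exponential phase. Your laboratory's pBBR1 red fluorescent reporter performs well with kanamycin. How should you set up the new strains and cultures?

Solution. Here too, cells carry something costly through many divisions before measurement, and any that shed it and survive can take over. The plasmid corresponds to the editing machinery or active virus, and plasmid-free cells to the fast growers. They add turbidity without making enzyme, so promoters would look too weak. Unlike the other cases, this one lets us choose a drug to remove the escapers.

Use gentamicin at 300 µg/mL. Kanamycin matches it for the red reporter, but with lacZ it leaves less than one plasmid per chromosome and about a third of the activity. Slow, incomplete killing is a plausible but unproven explanation.

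Before building all six, time how quickly the drug arrests wild type, then plate without it and allow ten days for survivors. Pilot one actual lacZ construct, using qPCR to divide marker copies by copies of the chromosomal gene dxs. Expect several plasmids per chromosome, and treat a ratio below one as poor maintenance.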